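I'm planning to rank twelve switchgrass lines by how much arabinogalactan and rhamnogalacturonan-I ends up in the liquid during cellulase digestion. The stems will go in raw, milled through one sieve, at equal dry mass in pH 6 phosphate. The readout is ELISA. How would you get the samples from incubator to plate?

Uneven grinding is the usual worry, but your common sieve largely deals with that. I'd think harder about stopping the reaction, where habit would have you apply a temperature extreme and assume that only the enzyme suffers. Components differ in what they tolerate, so the survivors can misrepresent the original. Yeast membranes, for instance, lose proton pump activity in frozen storage, while other enzymes keep supplying a plausible signal.

For you the risky habit is boiling. You would still get readings, but a line rich in these glycans could look poor. With un-pretreated grass, even 5 minutes at 95 °C can strip out much of both signals, probably because the glycans are bound to proteins that precipitate.

So give the tubes 5 minutes on ice, centrifuge at 4 °C (4,000 × g, 15 minutes), and use low-binding 0.2 µm filters. Snap-freeze aliquots for −80 °C, thaw on ice, and coat at a common dilution. Run no-enzyme controls both heated and unheated, and allow heating only for antibodies that read them alike.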